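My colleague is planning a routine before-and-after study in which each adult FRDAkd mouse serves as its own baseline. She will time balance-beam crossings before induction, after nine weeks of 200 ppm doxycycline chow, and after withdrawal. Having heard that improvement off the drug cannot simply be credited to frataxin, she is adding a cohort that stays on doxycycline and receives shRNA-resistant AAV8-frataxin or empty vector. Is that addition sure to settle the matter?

No. Recovery in that cohort would show that restoring frataxin is enough, but failure would leave the cause unsettled, since the vector might miss critical cells or do offsetting harm. It gives no clear overall functional benefit in these mice, although toxicity and baseline differences cloud that finding.

She still needs the cohort. Withdrawn mice can improve in weight and movement while brain, heart and muscle stay severely short of frataxin, and comparing a mouse with itself still changes drug and knockdown together. The picture is not the same in every lab, so she should blot cerebellum, cortex, heart, muscle and liver from extra animals when crossings first improve, with continued-knockdown and wild-type references.

Dose matters greatly. Intravenous delivery of 3 × 10^14 vg/kg restores brain frataxin but overloads the heart and is lethal, and no safe brain-normalizing dose is established.

She should balance cohorts on weight and motor scores, inject 0.5–1 × 10^14 vg/kg at week 10, where she can expect no clear harm, and measure tissue expression before trying to titrate toward normal.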